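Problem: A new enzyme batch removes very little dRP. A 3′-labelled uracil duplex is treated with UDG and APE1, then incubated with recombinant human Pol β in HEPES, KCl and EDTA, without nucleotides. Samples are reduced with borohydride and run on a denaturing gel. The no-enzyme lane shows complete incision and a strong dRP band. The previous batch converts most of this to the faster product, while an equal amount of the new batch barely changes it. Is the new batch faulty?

The new batch probably has low lyase activity. A buffer lacking metal and nucleotide can produce a false negative when an enzyme needs the one-nucleotide gap filled before it releases dRP, as Bacillus subtilis LigD does. The enzyme here is Pol β, which acts directly at the unfilled gap. The standard assay is therefore appropriate, and the substrate and buffer can stay as they are.

1. Verify the concentration and integrity of both batches by SDS-PAGE.
2. Thaw a fresh aliquot of each and run matched dilution series on the same DNA preparation, including a tube without enzyme.
3. Stop the reactions on ice with freshly dissolved NaBH₄ at 100 mM, and separate them on a 20% polyacrylamide gel containing urea.
4. Divide the 5′-phosphate signal by the combined 5′-phosphate and dRP signals, and correct for the spontaneous loss seen without enzyme.
5. Compare the batches in the range where release rises in proportion to protein.

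If the fresh aliquot performs normally, discard the earlier one. If activity remains low at equal amounts of intact protein, replace the batch.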